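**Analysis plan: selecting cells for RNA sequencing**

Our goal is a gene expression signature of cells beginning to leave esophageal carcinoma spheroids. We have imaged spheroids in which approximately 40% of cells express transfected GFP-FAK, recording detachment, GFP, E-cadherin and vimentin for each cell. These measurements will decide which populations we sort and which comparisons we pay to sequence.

Selection will wait until we have GFP-only spheroids grown alongside FAK spheroids, in separate wells, at comparable size and transfection efficiency. Simply sequencing bright against dark cells from one culture could yield a backward signature, because the dark cells may be the ones loosening their junctions and turning mesenchymal.

Within each independent transfection, we will calculate the detached share of all cells, of dark cells and of bright cells. From each we will subtract the equivalent share in GFP-only spheroids. The total establishes whether FAK promotes departure, and the other two differences locate the response. Junctional E-cadherin and vimentin will be compared likewise, with edge and interior cells kept apart.

We will then sort both fractions from both cultures, giving four libraries per transfection. The signature will come from the responding fraction versus its GFP-only counterpart.

A response in dark cells would not prove signaling between neighbors, an idea that rests mostly on imaging. Faint or lost expression could also explain it. Before making that claim, we will score labeled, never-transfected cells mixed into each culture.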